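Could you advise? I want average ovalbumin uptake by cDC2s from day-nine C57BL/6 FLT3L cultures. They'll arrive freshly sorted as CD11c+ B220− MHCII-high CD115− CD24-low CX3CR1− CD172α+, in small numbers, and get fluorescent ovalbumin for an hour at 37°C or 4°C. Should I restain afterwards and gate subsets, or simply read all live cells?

Most people would worry about ovalbumin stuck to the surface, but your 4°C sample accounts for that.

My question was whether your markers admit another cell type, as the ganglion cell stain neurofilament-M admits other neurons' precursors in early chick retina. That error needs a second population satisfying the whole definition. In FLT3L cultures, CD115+ CX3CR1+ precursors can fill half the ordinary cDC2 gate, raising its apparent uptake while priming poorly.

Your cells will be negative for both markers, so those precursors are already gone. What remains are mature and immature cDC2s, which need no CD83 split for an overall average. Read all live singlets and subtract the 4°C mean from the 37°C mean.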